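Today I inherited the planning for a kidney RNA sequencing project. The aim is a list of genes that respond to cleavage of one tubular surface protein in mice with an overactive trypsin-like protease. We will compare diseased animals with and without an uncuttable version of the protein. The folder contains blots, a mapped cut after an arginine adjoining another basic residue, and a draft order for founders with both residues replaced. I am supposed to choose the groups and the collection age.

My gene list will only mean something if the edited protein still does its job. With two substitutions I could end up profiling a near knockout and calling those genes cleavage-dependent, even with normal staining and dimerization. The second change may also buy very little resistance. I will therefore amend the order so that only the arginine preceding the cut becomes glutamine, which is uncharged and similar in size.

Before booking any sequencing, I want survival, kidney histology and urinary protein from otherwise normal homozygotes, wild types, substrate knockouts and protease knockouts. A line that tracks the substrate knockout is unusable. One that tracks the protease knockout hints that ordinary cleavage is required.

I will also blot kidneys together and divide cleaved by intact signal to get r. The fraction of excess cutting removed is (r_disease − r_knockin) / (r_disease − r_healthy), with the knock-in on the disease background. Only substantial leftover cutting would justify touching the neighbor.

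Experience with this design is limited to one protein, and even my single mutant may develop defects. I will collect after disease begins but before any such defects appear.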